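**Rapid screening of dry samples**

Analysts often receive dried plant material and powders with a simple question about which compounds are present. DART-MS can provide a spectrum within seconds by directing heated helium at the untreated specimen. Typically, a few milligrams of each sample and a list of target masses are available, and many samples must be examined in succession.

Although a leaf seems secure in forceps, it can scorch and release particles, fouling the inlet as loose powder does and contaminating subsequent spectra. Contain both materials in porous paper, which holds solids but transmits desorbed analytes.

Fold a filter-paper disc in half twice, and place 10 mg of leaf or 20 mg of powder in the tip. Clamp the cone closed with its tip on the gas axis, and expose it for 30 seconds. Use empty cones as blanks, and check the weakest target, because enclosure often reduces sensitivity.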